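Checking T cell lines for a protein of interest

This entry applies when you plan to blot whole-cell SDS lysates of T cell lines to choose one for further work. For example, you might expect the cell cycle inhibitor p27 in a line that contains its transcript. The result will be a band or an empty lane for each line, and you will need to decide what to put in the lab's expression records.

1. Compare lysis with and without 300 mM NaCl before recording an expected protein as missing. Plain 4% SDS sample buffer can miss RGC-32 in EBV-positive B cell lines, and salt reveals it. The benefit is unproven for p27 in T cells, but the test is inexpensive.
2. Prepare two equal pellets each from your line and a known expresser. The expresser shows whether the blot works.
3. Lyse one of each in salted buffer and one in plain buffer. Match all other handling so that any difference is due to salt.
4. Blot equal cell equivalents side by side with a loading control, avoiding saturation, which hides differences. Even loading does not demonstrate full recovery of p27.
5. Test any new band by knockdown, because antibodies can bind unrelated proteins.
6. Adopt salt for all compared samples if it consistently uncovers or boosts a specific band. If only the expresser gives a band in either buffer, retain plain buffer, record "undetectable under these conditions", and examine synthesis and turnover.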